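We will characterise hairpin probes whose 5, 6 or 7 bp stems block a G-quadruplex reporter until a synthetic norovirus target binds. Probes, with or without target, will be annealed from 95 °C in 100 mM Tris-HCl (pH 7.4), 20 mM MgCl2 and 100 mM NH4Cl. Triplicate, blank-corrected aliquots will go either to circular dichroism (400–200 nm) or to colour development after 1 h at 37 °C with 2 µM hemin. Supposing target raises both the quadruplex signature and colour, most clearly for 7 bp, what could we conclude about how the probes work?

A hairpin of this kind holds part of its G-rich sequence in the stem, preventing it from folding. Target binding competes with the stem and frees that sequence to form a quadruplex, which binds hemin and catalyses peroxide-driven colour development. Circular dichroism therefore reports folding, while colour reports activity.

The lack of potassium might seem a weakness, but ammonium also stabilises quadruplexes and supports their peroxidase activity well. At 100 mM it should be ample, and samples with and without target share the same buffer.

Increases in both readouts would support the intended mechanism: target binding favours the open probe, releasing a catalytically active quadruplex. The agreement is persuasive because the spectra need no hemin, and an ordinary probe–target duplex would give little colour. The clearer response at 7 bp would most plausibly reflect tighter blocking without target, which lower target-free signals would confirm. Of the three stems, it would offer the best balance between staying closed and opening for target under these annealing conditions.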